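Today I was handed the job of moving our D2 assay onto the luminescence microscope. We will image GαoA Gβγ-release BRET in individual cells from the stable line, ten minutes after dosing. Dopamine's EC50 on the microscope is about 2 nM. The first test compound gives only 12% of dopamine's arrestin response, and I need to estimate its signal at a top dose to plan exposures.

I should plan for essentially dopamine's whole BRET change, around 95 to 100%. Such high dopamine potency suggests spare receptors, which let a feeble agonist saturate GαoA whatever detector collects the light. Scaling up modestly from 12% would undershoot badly. This does not hold in every lab, so I will image aripiprazole too. If it matches dopamine, I will rank efficacy with Gαi1 or arrestin. Any bias claim must wait for full curves and a comparison between pathways of operational model log(τ/KA) values, each with dopamine's subtracted.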